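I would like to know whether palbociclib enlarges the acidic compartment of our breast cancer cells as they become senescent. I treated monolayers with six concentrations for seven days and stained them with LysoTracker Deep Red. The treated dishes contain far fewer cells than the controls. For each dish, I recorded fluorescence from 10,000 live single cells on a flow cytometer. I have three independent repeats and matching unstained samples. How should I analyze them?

Compare median fluorescence per cell, and read an increase in the ordinary way, as evidence of more acidic compartment per cell.

Deep Red becomes a viability readout when its signal is summed over a live spheroid. There, treatment reduces the amount of living tissue, so the total falls even if individual cells brighten. You measured live cells one at a time, so the number left in the dish does not enter your result.

Apply consistent singlet and viability gates, making sure that they include enlarged cells. Subtract the matching unstained median from each stained median, because senescent cells often have more autofluorescence. Divide by the corrected vehicle value within each repeat, and plot those ratios against dose. Treat the three repeats as your replicates.

A rising curve is plausible here. Examine scatter alongside it, since larger cells can hold more lysosomes. Before calling the cells senescent, confirm that they remain arrested after drug removal and check another marker, such as loss of lamin B1.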